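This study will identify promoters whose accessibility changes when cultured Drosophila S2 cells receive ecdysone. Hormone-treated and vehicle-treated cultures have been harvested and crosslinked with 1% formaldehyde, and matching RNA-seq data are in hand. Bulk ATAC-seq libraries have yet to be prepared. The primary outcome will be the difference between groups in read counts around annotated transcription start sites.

Conventional tagmentation at 37 °C is designed for native nuclei and can sacrifice promoter signal after crosslinking. We therefore intend to use 55 °C for 30 minutes, which can lift start-site enrichment about 1.5-fold in fixed material despite reducing it in native material. This behaviour may not extend to fly cells, so we will first try both temperatures and calculate peak aggregate start-site coverage over coverage 2 kb away. If the gain justifies the expected extra mitochondrial reads and slight enhancer loss, all libraries will use 55 °C.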